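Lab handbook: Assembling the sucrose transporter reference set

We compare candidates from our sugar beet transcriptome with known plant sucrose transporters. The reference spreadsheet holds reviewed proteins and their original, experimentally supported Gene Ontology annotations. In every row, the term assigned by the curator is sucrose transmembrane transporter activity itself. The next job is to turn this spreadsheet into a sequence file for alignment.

1. Accept the class as listed. Collecting proteins through descendant terms can introduce false members when an is_a link is wrong, however good the annotations are. Here curators assigned every protein directly to the target term, so no link was followed and nothing needs pruning.
2. Drop rows with a NOT qualifier, because they deny the activity.
3. Merge repeated accessions, because several papers may support one protein.
4. Download the sequences and record the date, so that others can reproduce the alignment.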